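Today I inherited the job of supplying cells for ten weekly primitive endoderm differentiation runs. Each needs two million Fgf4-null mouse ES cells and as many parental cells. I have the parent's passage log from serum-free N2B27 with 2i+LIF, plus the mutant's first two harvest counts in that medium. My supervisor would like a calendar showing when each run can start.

My calendar depends on the mutant still growing well in week ten. Extrapolating those early counts is unsafe, because Fgf4-null cells can lose much of their growth rate during extended serum-free 2i+LIF culture, even with MEK already blocked. I'll keep the stock on fibronectin in 2i+LIF containing 10% fetal bovine serum, and schedule at least one serum-free day before every run so that serum signals don't confound differentiation. Evidence for the slowdown is limited, so I'll count at each passage and set the dates from growth in the new medium.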